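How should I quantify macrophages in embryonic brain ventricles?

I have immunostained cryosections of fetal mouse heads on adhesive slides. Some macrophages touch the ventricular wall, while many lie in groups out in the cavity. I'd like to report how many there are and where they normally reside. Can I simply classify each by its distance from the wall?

Those distances will mislead you. In life, most of these macrophages adhere to the wall. Cryosection processing loses some and strands others on the glass, and keeping heads intact is no guarantee. Start with new brains in agarose and make vibratome slices around 500 µm thick. Now comes the essential part: before rinsing or staining, gently cover each with additional agarose, letting it harden under a coverslip that you then remove. Immunostain the encased slices and classify cells away from the cut surfaces. Evidence remains sparse, so check against live imaging if you can.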